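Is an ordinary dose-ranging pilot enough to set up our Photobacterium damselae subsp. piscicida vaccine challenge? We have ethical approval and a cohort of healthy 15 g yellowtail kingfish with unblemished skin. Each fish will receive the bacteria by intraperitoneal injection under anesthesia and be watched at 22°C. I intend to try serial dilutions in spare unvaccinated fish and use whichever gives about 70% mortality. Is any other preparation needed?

Yes, an ordinary pilot is enough. Titration tends to fail when intact kingfish are briefly bathed in this bacterium, because it appears to cross skin and mucus poorly. In that setting, a small tail cut under anesthesia makes deaths follow dose. Your needle already delivers the bacteria past that barrier, so expect dose-dependent mortality without any extra wound.

Run your dilutions in fish from the same cohort, with about 20 per dose across two tanks. Include very low doses, since only a few injected cells can be lethal, and verify them by plate count. Add fish injected with sterile diluent to reveal handling losses. Check that mortality increases with dose in both tanks, then pick a dose giving roughly 60–80%.

For the main trial, inject vaccinated and control fish identically, with the operator blinded. Put equal numbers of each marked group in every tank, as spread between tankmates appears minor. Euthanize moribund fish, and test them and the survivors by kidney culture and PCR. Report relative percent survival as 100 × (1 − vaccinated mortality/control mortality).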